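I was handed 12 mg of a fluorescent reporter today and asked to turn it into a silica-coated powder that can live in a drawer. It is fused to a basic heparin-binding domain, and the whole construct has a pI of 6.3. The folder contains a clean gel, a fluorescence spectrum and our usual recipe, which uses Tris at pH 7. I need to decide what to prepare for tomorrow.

That basic domain tempts me, but I should go by the whole protein's pI. In Tris, the particles could stay too small to filter, leaving me essentially nothing. Magnesium might just make precipitate with little reporter inside. I'll exchange into plain 50 mM glycine at pH 7.4, which can capture nearly everything, and watch for pH drift. Support for glycine is limited, so I'll first compare it with Tris and Tris plus 20 mM calcium chloride in 1 mL reactions. I'll scale up whichever leaves the least protein in the supernatant and wash.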